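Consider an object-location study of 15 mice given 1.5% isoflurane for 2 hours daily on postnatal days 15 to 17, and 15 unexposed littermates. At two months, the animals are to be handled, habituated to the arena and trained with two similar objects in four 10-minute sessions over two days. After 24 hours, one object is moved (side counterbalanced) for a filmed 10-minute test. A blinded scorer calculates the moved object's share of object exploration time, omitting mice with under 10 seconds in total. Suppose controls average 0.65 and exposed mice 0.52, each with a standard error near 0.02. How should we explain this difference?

Think of what your mouse experiences. As a pup, it spends three two-hour spells anaesthetised and away from its mother. Severe cooling or oxygen shortage could cause lasting harm independently of the drug, but that is unlikely at this dose with ordinary warming and monitoring. Such brief separations near weaning are also unlikely to explain a large adult deficit.

It then has about six weeks to recover, so it is not sedated at testing. Could it be too anxious or uninterested to learn? Handling and habituation reduce that risk, forty minutes of training gives ample opportunity, and your ratio and ten-second cutoff limit the influence of low activity. Avoidance of the objects would have to be pronounced, and would show in exploration times and exclusions.

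A day later, the mouse should favour the moved object if it remembers the layout. Controls clearly do, whereas 0.52 is indistinguishable from the chance value of 0.50. The gap of 0.13 is about 4.6 times its standard error.

The best explanation is that the early isoflurane regimen caused a lasting impairment of 24-hour object-location memory, consistent with hippocampal dysfunction. This test alone cannot tell you whether encoding, consolidation or retrieval is affected.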